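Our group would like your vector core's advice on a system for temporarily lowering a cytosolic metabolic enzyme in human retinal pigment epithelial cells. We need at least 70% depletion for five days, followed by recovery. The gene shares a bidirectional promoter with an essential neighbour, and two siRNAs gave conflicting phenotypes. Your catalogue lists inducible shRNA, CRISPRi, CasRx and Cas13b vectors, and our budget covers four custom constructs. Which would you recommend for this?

We'd recommend doxycycline-inducible CasRx in a single lentiviral vector. It targets the transcript, leaving the shared promoter alone, and gives you a test independent of RNAi. CRISPRi could silence the essential neighbour, while shRNA carries the same risk of seed-mediated off-target effects that may explain your conflicting siRNAs.

Use the four constructs for three separate guides and one non-targeting control, with nuclear-localised CasRx. Target coding regions shared by all isoforms, avoiding any overlap with the neighbour's transcript. Three guides give you a reasonable chance of finding two that reach 70% depletion and agree on the phenotype. If you can screen guides cheaply beforehand, order the best two and spend the spare slot on a guide-resistant rescue cDNA.

Transduce at an MOI of about 0.3, select pools and maintain them in tetracycline-free serum. Titrate doxycycline from 10 to 1,000 ng/ml and use the lowest effective dose, refreshing it every 48 hours. Treat the non-targeting cells identically, because doxycycline can affect mitochondrial metabolism, and include uninduced wells.

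Start your five-day window only once protein or enzyme activity is down by 70%. That may take three to five days, or longer in non-dividing RPE monolayers. Then wash thoroughly and follow recovery for one to two weeks, as CasRx must decay before the enzyme can rebuild. Check the neighbour's mRNA during the pilot too.

The main risk is collateral RNA cleavage, which increases with target abundance. Look for reduced viability, degraded rRNA or loss of unrelated transcripts with the targeting guides. If your transcript is among the most abundant in RPE, or these signs appear, choose inducible miR-30-based shRNA instead, with two validated hairpins, a control and a resistant rescue cDNA. It's worth checking your expression data before ordering for that reason. Cas13b is a reasonable substitute if it already works in your cells, but it can also cause collateral cleavage.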